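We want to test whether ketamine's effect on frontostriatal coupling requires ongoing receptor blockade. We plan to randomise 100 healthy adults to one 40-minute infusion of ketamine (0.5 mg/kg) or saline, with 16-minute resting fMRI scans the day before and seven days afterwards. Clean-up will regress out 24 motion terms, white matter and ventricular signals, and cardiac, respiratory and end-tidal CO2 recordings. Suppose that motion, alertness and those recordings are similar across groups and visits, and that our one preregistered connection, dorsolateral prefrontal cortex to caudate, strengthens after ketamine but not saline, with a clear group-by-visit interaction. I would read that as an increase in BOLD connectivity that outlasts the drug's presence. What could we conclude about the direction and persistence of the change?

A connectivity increase that outlasts ketamine would produce the stated interaction at day seven. The question is whether continuing blockade or an artefact could produce it too.

Ketamine's elimination half-life is roughly three hours, so 168 hours allows more than fifty half-lives. Norketamine clears more slowly, but even a twelve-hour half-life leaves less than one ten-thousandth of its peak. Traces of later metabolites could remain, but these are much weaker NMDA receptor blockers. Ketamine trapped in channels escapes as they reopen, so meaningful blockade after a week is implausible.

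Movement, drowsiness, breathing or cardiac changes could alter BOLD correlations. However, these are stipulated to be similar across groups and visits, and the motion and physiological signals are also regressed out. Scanner familiarity and regression to the mean should affect both randomised arms, so they would not explain the interaction. Preregistering one connection rules out selecting a favourable result afterwards.

The direction could mislead if preprocessing shifted the correlations, as global signal regression can by subtracting a brain-wide signal that the drug itself changes. That step is absent here, and the listed regressors target non-neural sources. A higher correlation would not establish stronger synapses or show which region drives the other, but the proposed reading claims only BOLD connectivity.

The result would therefore support the intended conclusion: relative to saline, ketamine increases dorsolateral prefrontal–caudate BOLD connectivity, and the increase is present seven days later, after the drug has effectively cleared. Blockade may have initiated the change, but ongoing blockade is not required to sustain it at that point.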